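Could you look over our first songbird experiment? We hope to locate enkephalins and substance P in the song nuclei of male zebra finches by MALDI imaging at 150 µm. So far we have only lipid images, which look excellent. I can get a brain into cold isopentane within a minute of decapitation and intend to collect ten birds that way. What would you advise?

Stabilize the brains with heat first, and freeze them afterward. Load each one fresh into a 95 °C conductive stabilizer, begin the structure-preserving program within your one-minute window, let it finish, and then freeze and keep at −80 °C.

Isopentane merely pauses the enzymes that cut peptides, while heating permanently disables them. In rodent brain you can expect many intact signals to double or better, with mild deformation that is acceptable at 150 µm. Birds may differ, so try both preparations first, looking for stronger parent peptides and weaker fragments after heating.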